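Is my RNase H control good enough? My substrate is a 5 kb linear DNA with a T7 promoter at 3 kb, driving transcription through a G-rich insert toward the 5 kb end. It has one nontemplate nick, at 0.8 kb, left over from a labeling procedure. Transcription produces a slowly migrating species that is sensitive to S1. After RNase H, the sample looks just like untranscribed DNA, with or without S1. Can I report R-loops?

Yes, the ordinary reading applies. A nick complicates matters when the hybrid begins at it. The displaced strand then has a free end and can pair with itself, so RNase H may open a template gap and make S1 cut more.

Your nick sits 2.2 kb upstream of the promoter, outside the transcribed DNA. The strand displaced in your insert remains anchored on both sides and should zip back when the RNA goes. Report the RNase H-sensitive species as evidence of R-loops, and show the untranscribed lanes alongside it.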